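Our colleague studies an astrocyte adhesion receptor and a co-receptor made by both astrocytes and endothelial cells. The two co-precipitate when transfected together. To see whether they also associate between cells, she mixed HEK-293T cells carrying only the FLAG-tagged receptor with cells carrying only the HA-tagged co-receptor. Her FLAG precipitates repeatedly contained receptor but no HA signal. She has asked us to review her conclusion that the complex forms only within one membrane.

That conclusion could dismiss a real complex between cells. The receptor may need co-receptor in its own membrane before it can capture a neighbour's copy, and her design leaves this out in every repeat. She should cotransfect the receptor cells with Myc-tagged co-receptor, culture them with the HA cells, precipitate FLAG and blot for HA, which only the neighbours supply. Signal appearing only with the added co-receptor supports this requirement, provided it exceeds controls with no receptor, with empty-vector neighbours, and with the populations combined after lysis.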